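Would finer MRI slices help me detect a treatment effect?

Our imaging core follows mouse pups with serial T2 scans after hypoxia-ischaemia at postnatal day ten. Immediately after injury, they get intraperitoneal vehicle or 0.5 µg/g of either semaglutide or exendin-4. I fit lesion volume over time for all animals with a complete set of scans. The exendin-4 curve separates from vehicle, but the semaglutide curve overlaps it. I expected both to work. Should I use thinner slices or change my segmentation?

Your scans can already detect protection, so I would reach for a glucose meter. After hypoxia-ischaemia, that semaglutide dose can leave pups hypoglycaemic from the first half hour through the following day, and some may die. Exendin-4 can protect at the same dose without this effect. Since low glucose adds to brain damage, you may be accurately imaging a benefit cancelled by a side effect. Better resolution cannot separate the two.

I would proceed as follows, giving priority to the first three steps.

1. Profile blood glucose in lesioned pups on all three treatments, before injection and 30 minutes, 2 hours and 24 hours later. Tolerance in shams is not enough.
2. Treat any fall with oral glucose at an initial 2 mg/g. Retest to confirm recovery and judge further feeds.
3. Find each drug's dose independently. Semaglutide lasts a long time, so start with one injection in the range of roughly 0.1–0.5 µg/g. A sensible candidate is 0.25 µg/g with glucose. Require smaller lesions, normal glucose and no added mortality.
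4. List deaths by treatment, because requiring complete scans silently removes them. If you assign dead pups a worst-case volume, present the survivors' analysis too.
5. Image six groups, comprising vehicle, your current dose and the reduced dose, each with and without glucose. Protection that returns at the current dose, judged against vehicle plus glucose, points to masking.
6. Before suspecting delivery, measure brain cAMP at 30 minutes. It is an indirect marker, but either drug given intraperitoneally can raise it in uninjured pups. Subcutaneous semaglutide is slower and still causes hypoglycaemia.
7. Log body temperature once pups are back with their mother, as drug-induced cooling could itself shrink lesions.

These doses are provisional, resting on limited work in one strain with immediate treatment, and the causal role of glucose still needs the test in step 5. Should glucose prove normal, examine drug exposure, treatment timing and sample size.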